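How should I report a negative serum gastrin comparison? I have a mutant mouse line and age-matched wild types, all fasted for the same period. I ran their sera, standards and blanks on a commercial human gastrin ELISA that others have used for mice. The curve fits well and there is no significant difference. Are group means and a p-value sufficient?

Your kit was designed for humans, and nothing on the plate was mouse serum known to be high in gastrin. You therefore cannot distinguish equal groups from an unresponsive assay. A kit can appear in mouse papers and still read hypergastrinaemic animals as normal. The evidence is narrow and does not implicate every human kit, but checking is straightforward.

Get about four sera from an established high-gastrin line and four from matched normal animals. Measure them in duplicate, including dilutions of high serum that reach the normal range. Add spikes too, bearing in mind that good recovery and linearity cannot replace the mouse controls.

Work out exp(mean ln positive − mean ln normal), with a Welch interval calculated on the logs. Should the known elevation appear at roughly its proper size, report your own groups as a fold change and interval in the same manner. Should it be missing or much reduced, repeat the measurement on unthawed serum by a radioimmunoassay validated for mice. Until then, avoid writing that gastrin was unchanged.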